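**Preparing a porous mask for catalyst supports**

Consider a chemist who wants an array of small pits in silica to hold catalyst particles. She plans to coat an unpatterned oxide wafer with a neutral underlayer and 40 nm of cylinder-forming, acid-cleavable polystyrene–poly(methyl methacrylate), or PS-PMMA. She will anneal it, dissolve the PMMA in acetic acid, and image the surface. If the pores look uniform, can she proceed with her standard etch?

She can. A surface image does not itself reveal pore depth, so the decision rests on how the film was made.

Extra etching is needed when acid-cleavable PS-PMMA is underfilled into 75 nm template holes with carbon walls, an oxide floor and a styrene-rich brush. There, removing the PMMA leaves a plug tens of nanometers thick, and the oxygen step must be timed from cross-sections.

Her wafer has no template holes. Flat films of the acid-cleavable polymer at about 40 nm open all the way down to a neutral underlayer. The cleavable grade is important, since acid alone leaves many pores blind in ordinary PS-b-PMMA, but she has already specified it. Extending the plasma to remove a plug would only thin her mask and widen its pores.

She should therefore judge diameter and uniformity from the surface images, clear the thin underlayer with her usual short oxygen step, and etch the silica with no added allowance.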